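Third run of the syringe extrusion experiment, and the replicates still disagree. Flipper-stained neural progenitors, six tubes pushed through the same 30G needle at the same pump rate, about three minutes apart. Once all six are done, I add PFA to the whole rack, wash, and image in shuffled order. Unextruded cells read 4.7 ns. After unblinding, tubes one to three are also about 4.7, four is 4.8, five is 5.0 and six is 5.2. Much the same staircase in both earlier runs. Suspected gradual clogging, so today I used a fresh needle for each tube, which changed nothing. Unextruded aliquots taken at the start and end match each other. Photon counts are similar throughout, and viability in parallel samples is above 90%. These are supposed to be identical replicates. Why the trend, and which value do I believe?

Your staircase is most likely a recovery curve. Flipper lifetime differences can survive PFA, so each tube reflects how far its cells had recovered when fixed. Because you fix the whole rack at once, tube one waits about 15 minutes after extrusion, while tube six is fixed almost immediately. Read backwards, your data show a 0.5 ns rise that falls to 0.3 at three minutes, 0.1 at six and baseline by nine. That also explains why fresh needles changed nothing and the unextruded controls agree.

Each value is therefore believable for its own delay. The 5.2 ns is closest to the immediate response, though the peak may be higher because cells keep recovering until the fixative acts. The 4.7 ns represents recovered cells. Don't average the six.

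For the next run:

1. Separate delay from tube order. Fix each tube exactly 30 seconds after its own extrusion, and the staircase should flatten near the high end. Also extrude an extra tube first and hold it for 15 minutes, which should give about 4.7.
2. To catch the earliest response, extrude directly into an equal volume of 8% methanol-free PFA in PBS, giving 4% final. Collect over a short, constant interval, since the first cells through otherwise get a head start.
3. Give every tube the same fixation, say 15 minutes at room temperature, and stagger the washes accordingly. Treat unextruded controls identically, and keep the shuffled, blinded imaging.
4. To measure recovery properly, split one extrusion and fix aliquots at 0.5, 1, 2, 3, 6, 9 and 15 minutes, holding the temperature constant.
5. As a positive control, fix stained cells while still swollen in half-strength PBS. They should read above identically fixed cells in full-strength PBS.

If the staircase survives equal delays, look for cells settling or clumping before extrusion, and resuspend before each load. Report the rise as a relative change consistent with higher tension, and check it in live cells if practical. Don't convert it to absolute tension, because Flipper also reports lipid packing and fixation can shift its lifetime.

Your three existing runs are still useful. Replot them against time from extrusion to fixation, and you may already have three independent recovery curves.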